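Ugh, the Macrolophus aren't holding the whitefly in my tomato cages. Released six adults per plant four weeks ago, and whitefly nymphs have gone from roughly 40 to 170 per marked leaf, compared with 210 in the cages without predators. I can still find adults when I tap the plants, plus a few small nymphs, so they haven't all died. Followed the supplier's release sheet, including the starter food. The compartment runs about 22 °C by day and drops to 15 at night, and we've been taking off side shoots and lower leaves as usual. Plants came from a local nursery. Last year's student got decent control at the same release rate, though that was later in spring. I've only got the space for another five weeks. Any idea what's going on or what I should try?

My best bet is that it's too cool for the Macrolophus to have built up yet, and deleafing is removing their offspring. At your temperatures, eggs take around three weeks to hatch and nymphs a month or so to mature, so a few small nymphs is about right for week four. A warmer spring would explain last year's result.

Raise the compartment to about 25 °C by day and 20 at night if you can. Leave prunings in their own cages for three weeks, because the eggs are hidden in stems and leaf stalks. Do the same in the controls, since prunings carry whitefly too.

With five weeks left, breeding alone probably won't catch up, and warmth also speeds up whitefly. I'd add another six to ten predators per plant now, preferably including large nymphs. If the original release rate is what you're testing, top up only half the predator cages.

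Before ordering, ask the nursery what the plants were treated with, as residues can suppress predators without killing them all. If in doubt, confine nymphs on your leaves and on untreated ones, with food, for three days. Poorer survival on yours argues for replacing the plants.

Count predator nymphs and young whitefly on newly marked upper leaves weekly. If neither improves within two weeks, add Encarsia if you just need control, or finish the experiment and report partial suppression.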